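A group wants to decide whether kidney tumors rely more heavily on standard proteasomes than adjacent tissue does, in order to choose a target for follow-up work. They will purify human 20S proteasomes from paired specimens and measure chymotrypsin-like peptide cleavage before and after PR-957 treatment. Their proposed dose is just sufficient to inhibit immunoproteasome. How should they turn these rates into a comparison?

The usual calculation equates surviving activity with standard proteasome, overlooking that purified β1–β2–β5i intermediates need more PR-957 than immunoproteasome.

Let s be the standard share of activity, m the intermediate's share, and u its uninhibited fraction. With other subtypes blocked and standard spared, the surviving share is s + mu. The tumor-minus-neighbor difference is then Δs + Δ(mu), so unequal intermediate content could masquerade as different reliance on standard proteasomes.

Measure u by titrating purified intermediate with the assay peptide, alongside standard proteasome. If u exceeds zero, try raising the dose, stopping before standard activity falls. Compare the pairs once u is negligible.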